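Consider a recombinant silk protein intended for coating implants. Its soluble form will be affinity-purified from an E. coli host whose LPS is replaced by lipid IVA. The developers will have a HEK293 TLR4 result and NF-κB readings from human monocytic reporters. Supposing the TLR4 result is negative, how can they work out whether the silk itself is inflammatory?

Start with what enters a well: silk and anything that copurifies. The signal depends on both, and on what the cells can detect.

A negative result therefore clears only what those cells detect. Protein from this host is silent on HEK293 TLR4 cells yet strongly activates THP-1 reporters with added TLR4, MD2 and CD14. Their parent line responds weakly despite good sensitivity to synthetic TLR2 ligands. Hence, use the engineered line, with buffer, ultrapure LPS and lipopeptide controls.

Separating the two contributions requires changing one while fixing the other. Polymyxin B resin strongly lowers the activity, so treat one portion and retain another. But losing sample also lowers a signal. Hence, remeasure protein and compare the portions at equal concentrations. This also tests whether behavior established for one cobalt-purified protein extends to silk.

Finally, cleanup may be incomplete, so a remaining signal need not belong to silk. Mammalian expression avoids the bacterial source altogether.

The decision follows. Silent untreated silk, with working controls, shows no need for resin. For active silk, treat, retest and confirm on the intended cells, and compare a mammalian version before calling any remaining activity intrinsic.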